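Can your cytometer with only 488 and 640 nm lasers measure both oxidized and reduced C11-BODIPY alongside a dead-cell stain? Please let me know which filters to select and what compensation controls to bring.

Yes, a 488/640 nm cytometer can do this, though I don't have an instrument myself, so confirm the installed filters with your facility. Collect oxidized C11-BODIPY off the 488 nm laser with 530/30 (FITC), and the reduced form off the same laser with 585/42 (PE), or 610/20 if fitted. The reduced form is excited less efficiently at 488 than at 561 nm, but is usually bright enough.

Put the dead-cell stain on the 640 nm laser. I would use SYTOX Red with 660/20 (APC), or LIVE/DEAD Near-IR with 780/60 if you need to wash after staining. Avoid propidium iodide and 7-AAD, which overlap the reduced probe.

Bring unstained cells, a mixture of live and heat-killed cells with only the viability dye, and two tubes with only C11-BODIPY. One should be as reduced as possible (healthy cells with 1 µM ferrostatin-1), and the other strongly oxidized (try 100 µM cumene hydroperoxide for two hours). FITC and PE beads won't substitute, because their spectra differ. Also bring fully stained vehicle, inducer, and inducer plus ferrostatin samples as biological controls.

Both C11-BODIPY tubes will contain some of each form, so automatic compensation between green and orange can subtract real signal. I would leave that pair uncompensated, use those tubes to set voltages, and correct only spillover involving the viability channel, which should be small.

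Stain with 1 to 2 µM probe for 20 to 30 minutes at 37 °C, collect floating and attached cells, and run them unfixed within an hour, protected from light. Acquire at least 10,000 live singlets at fixed voltages and report the median oxidized-to-reduced ratio relative to vehicle. If the reduced signal is too dim, the green shift alone is widely accepted. Choose a time before much death occurs, or the live gate will discard your most oxidized cells.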